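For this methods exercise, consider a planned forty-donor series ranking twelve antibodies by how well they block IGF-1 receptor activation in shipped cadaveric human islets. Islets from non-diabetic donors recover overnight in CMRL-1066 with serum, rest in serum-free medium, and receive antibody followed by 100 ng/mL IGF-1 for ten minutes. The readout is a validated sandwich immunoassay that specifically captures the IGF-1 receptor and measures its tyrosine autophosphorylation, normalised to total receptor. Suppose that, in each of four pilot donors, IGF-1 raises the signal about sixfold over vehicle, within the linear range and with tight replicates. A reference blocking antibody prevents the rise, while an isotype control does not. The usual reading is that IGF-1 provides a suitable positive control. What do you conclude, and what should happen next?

Your dose of 100 ng/mL is about 13 nM IGF-1, comfortably above the low nanomolar concentrations at which its receptor responds. Ten minutes is also long enough for autophosphorylation and short enough that little receptor should be degraded. The question is whether something about islets spoils an otherwise ordinary stimulus.

The strongest candidate is their own insulin. Secreted insulin can build up inside an islet, and although it binds the IGF-1 receptor roughly a hundredfold more weakly, enough of it could raise the baseline and leave little room for stimulation. IGF-1 carried over from serum could do the same. But a receptor already half activated could only double its signal, and yours rises sixfold in all four donors. The baseline is therefore at most about a sixth of the attainable signal, so neither source is crowding out the response.

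Could the signal belong to the insulin receptor instead? The assay specifically captures the IGF-1 receptor, and the reference antibody prevents the rise while the isotype does not. Hybrid receptors may contribute, but they contain the target and respond to IGF-1, so blocking them is part of what you want to measure.

I also considered whether the ligand wins the race into the tissue. An antibody is about twenty times heavier than IGF-1 and penetrates more slowly, so it might protect only the outer cells. That would leave a residual response from the core, which the reference blockade argues against. Nor is the ligand dose too high to be blocked, for the same reason.

Finally, shipping and donor history will change receptor abundance and responsiveness. Normalising to total receptor and comparing antibodies within donors deals with much of this. Four donors cannot promise that all forty will respond, but a rise from 1 to 6 puts half inhibition at 3.5, which tight replicates in the linear range should resolve easily.

I am confident that the usual reading is right. IGF-1 is a suitable positive control, and you should start the forty-donor series as planned.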